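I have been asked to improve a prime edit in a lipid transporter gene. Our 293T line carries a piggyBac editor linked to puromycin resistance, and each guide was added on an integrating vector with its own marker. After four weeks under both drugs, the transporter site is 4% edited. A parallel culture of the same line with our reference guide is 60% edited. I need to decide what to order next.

My first thought is to try new guides. Is there any reason to hold off?

There would be if I had no evidence that the editor works. An integrated editor can perform badly, particularly under CMV, and then even a good guide looks poor. In that situation I would check expression and move to CAG before spending anything on redesign.

But the reference guide reaches 60% in this very line on the same schedule. These cells clearly make enough active editor, so I have no reason to rebuild it. Both cultures are also under continuous selection, which rules out the overgrowth by untransfected neighbors that can follow transient PEI delivery. The weakness is specific to this guide or its target.

I will go ahead with the redesign. I will order a small panel varying the primer binding site and template lengths, with another spacer if the locus allows it. Each will go into the existing line alongside the current guide and the reference. I will sequence them on the same day and keep the one with the most correct edits and acceptably few indels.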